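How far can I trust the word "off"? I have been reading about the Ai65F mouse, whose fluorescent reporter should stay dark until an enzyme cuts out a stop signal. Some blood vessels glow without that enzyme, for unknown reasons, and could be wrongly included in a map of gene expression.

Then there is Phytophthora, a water mould that often silences an introduced drug-resistance gene. When silencing is partial, enough resistance lingers to produce colonies that pass for new transformants. I can't claim a common mechanism, but both times a signal from the supposedly quiet source gets attributed to something else.

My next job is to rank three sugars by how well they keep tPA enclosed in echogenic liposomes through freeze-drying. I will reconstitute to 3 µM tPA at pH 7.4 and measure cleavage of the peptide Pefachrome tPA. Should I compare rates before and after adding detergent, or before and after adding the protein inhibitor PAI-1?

The first option makes enclosed enzyme my quiet source, with the membrane as its stop signal. But tPA inside these liposomes can still cleave small peptides. I would label that activity external, and might reject the sugar that retains most enzyme.

I'll take the second, because the liposomes do shield their contents from proteins. Each sample gets five minutes with a threefold molar excess of active PAI-1, and the surviving rate over the untreated rate gives the enclosed fraction. I must remember that this leftover is my result, however much it resembles bad inhibitor. Free tPA, and liposomes first treated with 0.5% Triton, should both be almost fully inhibited.

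Labs disagree on how much lysis adds, and my sugars might differ too, so I'll check each with Triton alone, corrected for its effect on free tPA. Wherever that clearly exceeds the intact rate, I'll divide the activity removed by PAI-1 by the corrected lysed rate, and subtract the result from one.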